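Deleting the yeast gene DNM1 is supposed to reveal whether mitochondrial division helps mother cells hold on to protein aggregates. But without division, mitochondria merge into nets, which trap aggregates by themselves. Retention looks fine, or better. Notice the general problem: the tool that removes one mechanism also favours another with the same outcome.

Now consider a chemist's plan.

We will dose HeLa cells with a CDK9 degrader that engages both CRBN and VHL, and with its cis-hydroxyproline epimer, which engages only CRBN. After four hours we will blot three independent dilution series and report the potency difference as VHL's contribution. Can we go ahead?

Again we have a single endpoint, two ways of reaching it, and an intervention that might help the remaining one. Epimerisation is our deletion, and CRBN supplies the nets. Yeast cannot tell us how compounds enter cells, but limited evidence suggests that the epimer can reach higher intracellular levels. It can then tie with the parent, or win, although VHL does substantial work. We would undervalue VHL.

So revise the plan. The yeast need a second deletion, whereas we need an unaltered molecule: give the parent to matched wild-type and VHL-knockout cells. Then assay CRBN engagement for both compounds in live and lysed cells, before and after the four-hour mark. If they bind equally in lysate but the epimer leads in live cells, suspect unequal exposure.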